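A quick glance at a blank Western blot lane after PNGase F treatment suggests that the protein has been lost. It may all still be there. In removing sugars, the enzyme also changes the amino acid that held them, which is possibly why some antibodies directed at that spot stop binding.

Any highly selective probe has this weakness, since an altered target and a missing target give the same readout.

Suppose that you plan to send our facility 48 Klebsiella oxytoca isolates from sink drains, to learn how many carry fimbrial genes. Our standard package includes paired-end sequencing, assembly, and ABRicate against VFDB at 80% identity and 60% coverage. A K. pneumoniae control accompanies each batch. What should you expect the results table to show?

Our search is also a selective probe. The database sequence acts as the antibody, the control as the untreated protein, and your species' genes as the altered form, although here the differences are inherited and there is no treatment to omit. Expect a minimum estimate, in which some blanks may conceal real genes.

Whether your genes are affected needs checking. We raise it because this screen can report no *ail* in any Yersinia enterocolitica carrier, probably because of a mismatched reference, while finding other virulence genes and the Y. pseudotuberculosis copy. Please nominate a K. oxytoca genome known to carry your genes, which we will run with identical settings. Request Bakta annotation as well, with candidates aligned to same-species references, before describing any gene as absent.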